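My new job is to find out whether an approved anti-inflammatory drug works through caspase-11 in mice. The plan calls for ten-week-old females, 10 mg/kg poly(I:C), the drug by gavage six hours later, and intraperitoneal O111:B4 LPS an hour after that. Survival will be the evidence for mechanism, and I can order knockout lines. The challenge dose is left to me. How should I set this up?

I'm being asked to infer a target from an event at the far end of a long process. If that event needs two things to happen, stopping either one gives the same result. Deleting my favourite would prove that it's needed, but would say nothing about what else is.

So what else does death need here? LPS is also sensed by TLR4. Poly(I:C) induces caspase-11 without that receptor, which tempts me to forget it, yet moderate challenges can still need it to kill. If I chose the dose that best separates wild types from *Casp11*−/− mice, a drug that only dampens TLR4 could rescue handsomely, and I'd assign it the wrong mechanism.

Since priming alone won't remove the need for TLR4, the challenge must be strong enough to kill without it. I'll pilot around 25 mg/kg in PBS, a figure resting on just one colony, in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice, following them past 48 hours. I want the lowest dose at which *Tlr4*−/− mice reliably reach humane endpoints and *Casp11*−/− mice still do better, even if only 20–30% survive. If there is no such dose, I'll report that survival can't answer the question. Otherwise, I'll compare drug with vehicle there, in both wild-type and *Tlr4*−/− mice.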